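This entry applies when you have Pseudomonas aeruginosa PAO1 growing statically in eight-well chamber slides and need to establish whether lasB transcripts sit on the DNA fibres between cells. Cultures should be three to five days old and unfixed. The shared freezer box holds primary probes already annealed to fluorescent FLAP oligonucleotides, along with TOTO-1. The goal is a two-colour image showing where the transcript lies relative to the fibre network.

1. Rinse gently, because fibres detach easily.
2. **Partly digest the matrix before probing.** Fibre DNA hides its bound RNA, so skipping this causes false negatives. Give wells 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Use 100 mM Tris (pH 7.5) with 25 mM MgCl2 plus CaCl2, as the enzyme needs these ions.
3. Digest knockout, scrambled-probe and FLAP-only wells identically, or their blankness proves nothing.
4. Rinse away the enzyme with nuclease-free water. Equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C to set stringency.
5. Hybridise in 100 µL of probe mix overnight at 37°C, sealed against drying and light.
6. Wash, then apply 2 µM TOTO-1 for 15 minutes. Adjust contrast on fibres, since dead cells outshine them.
7. Select the mildest digestion showing clear signal on continuous fibres, typically 0.05–0.1 mg/mL. Stronger treatment breaks up the network.
8. Repeat the titration for each enzyme lot or strain, because activity varies and the range rests on one laboratory strain.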